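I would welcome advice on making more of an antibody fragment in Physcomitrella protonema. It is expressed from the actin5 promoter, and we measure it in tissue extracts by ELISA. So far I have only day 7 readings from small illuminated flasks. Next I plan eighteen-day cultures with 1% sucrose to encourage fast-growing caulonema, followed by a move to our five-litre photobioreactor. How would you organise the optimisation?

The most valuable change is to drop the sucrose. In lit actin5 cultures, 1% sucrose can look harmless after a week and leave almost no product by your harvest day. Glucose is no substitute, since it can cut product per gram more than tenfold without improving growth. Auxin also induces caulonema but tends to raise production, so seeing those filaments will tell you little about your fragment.

Prepare sugar-free Knop medium with microelements and 1 g/L MES at pH 5.5. Inoculate at about 100 mg dry weight per litre and keep the lights on your usual schedule.

Give half the flasks 10 µM 1-naphthaleneacetic acid and leave the rest untreated, with at least three per condition. This auxin may increase product per gram severalfold. Anything from 2 to 10 µM should behave similarly, and going to 50 µM is unlikely to help.

Next, vary the addition day, trying days 3, 5 and 7. Early dosing is the better bet for fed-batch operation, although it may bring no advantage in semi-continuous culture.

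Follow biomass, nitrate and tissue ELISA values all the way to day 18. Then calculate total yield as fragment per gram of fresh weight multiplied by harvested fresh weight. Choose on that figure, because auxin can reduce biomass.

Harvest where your measurements peak. In a batch or fed-batch reactor, watch days 7–9 closely, whereas untreated sugar-free flasks may improve into the third week. Browning medium and exhausted nitrate warn of decline, but do not count on a nitrate feed to stop it.

The case against sugar rests on one line and one protein, using actin5 and 1% sugar. If you want to check it for your fragment, run sucrose beside a sugar-free control for all eighteen days. Lower doses, another promoter or recovery from the medium would each need a separate test.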